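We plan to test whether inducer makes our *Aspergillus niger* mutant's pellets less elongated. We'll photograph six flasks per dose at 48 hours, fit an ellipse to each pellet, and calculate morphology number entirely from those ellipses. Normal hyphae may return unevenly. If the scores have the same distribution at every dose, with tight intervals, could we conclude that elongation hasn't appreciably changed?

With any compound index, ask whether two inputs could be moving and neutralising each other. This one has that weakness when calculated from traced outlines: patches of recovering hyphae reduce solidity, which offsets an improving aspect ratio and hides rescue.

For that to happen, though, solidity must be free to vary. It is area divided by convex hull area, and for an ellipse that is exactly one, however hairy the original pellet. Your score reduces to aspect ratio raised to the power −1.5.

So yes, read it at face value. Report that these doses don't appreciably change fitted elongation, and give the intervals across flasks.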